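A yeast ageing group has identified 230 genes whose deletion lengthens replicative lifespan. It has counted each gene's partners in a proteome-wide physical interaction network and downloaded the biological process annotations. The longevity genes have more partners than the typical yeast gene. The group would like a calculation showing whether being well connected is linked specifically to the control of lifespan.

Hold functional composition fixed when choosing controls. The reason follows from how hits arise: deletions extend life through particular processes, such as translation, whose proteins have characteristic connectivity regardless of lifespan.

Suppose, as an approximation, that a gene's expected degree is b + Σₜaₜxₜ + δy. Here xₜ indicates annotation to term t, aₜ is that term's contribution, and y indicates a longevity gene. For hits D and non-hits S, each containing N annotated genes, the expected difference in mean degree is

δ + (1/N)Σₜaₜ(Dₜ − Sₜ),

where Dₜ and Sₜ count genes carrying t. Random controls leave the second part in place, however systematic the screen. Matching degree would erase δ too.

The unknown aₜ drop out when every Dₜ = Sₜ, so minimise Σₜ(Dₜ − Sₜ)² over several dozen broad terms. Each gene alters several counts, which defeats term-by-term sampling. Instead, start randomly and swap single genes with the non-hit pool, accepting only decreases, until progress stops. Repeat 1,000 times. The fraction of sets at least as extreme as the hits estimates p. Experience comes mainly from human genes, so check stability with finer yeast terms.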